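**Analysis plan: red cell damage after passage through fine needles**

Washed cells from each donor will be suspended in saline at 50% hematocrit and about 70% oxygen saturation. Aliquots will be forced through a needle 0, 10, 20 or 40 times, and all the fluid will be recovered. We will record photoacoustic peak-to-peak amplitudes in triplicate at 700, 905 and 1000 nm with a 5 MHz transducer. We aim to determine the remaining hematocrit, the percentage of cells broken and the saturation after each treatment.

The amplitudes arise when hemoglobin absorbs a light pulse and the warmed sample expands. Broken cells release hemoglobin that still absorbs, so a conventional analysis would expect equal signals from all aliquots. In concentrated blood, however, apparent hemoglobin falls roughly in proportion to lysis, possibly because reduced scattering weakens energy deposition near the surface. We will therefore interpret it as a measure of intact cells.

**Baseline and standards.** Each donor's zero-pass aliquot will supply the reference signal and spun hematocrit H0. This pairing is essential for separating breakage from a low initial cell content. Standards will contain untreated suspension with 0, 5, 10, 15, 20 or 30% of its volume replaced by its own fully lysed, clarified counterpart.

**Calculation.** Amplitudes will be acquired in one geometry and normalized by incident fluence and gain. We will solve Pi = εHb(λi)·a + εHbO2(λi)·b for each wavelength pair, where ε denotes the extinction coefficient. The 700/905 nm pair will provide T = a + b, with T0 denoting the baseline. Our primary outcomes will be:

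- The broken fraction is 1 − T/T0.
- The remaining hematocrit is H0·T/T0.

The 700/1000 nm pair will provide saturation, b/(a + b), in which the common signal loss mostly cancels.

**Correction.** Because the raw formula overstates heavier breakage, we will fit estimated against known lysis for each donor and invert that curve for treated aliquots. Results beyond 30% will be reported as out of range.

**Verification.** The evidence for this relationship is narrow, so we will compare all hematocrit estimates with centrifuge values. An independent total hemoglobin assay will test for losses during clarification. Saturation will be checked by spectrophotometry, which may read considerably higher. Replicate standards will set the detection limit, and smaller changes will be reported as undetected. We anticipate resolving 20% breakage but probably not 5%.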